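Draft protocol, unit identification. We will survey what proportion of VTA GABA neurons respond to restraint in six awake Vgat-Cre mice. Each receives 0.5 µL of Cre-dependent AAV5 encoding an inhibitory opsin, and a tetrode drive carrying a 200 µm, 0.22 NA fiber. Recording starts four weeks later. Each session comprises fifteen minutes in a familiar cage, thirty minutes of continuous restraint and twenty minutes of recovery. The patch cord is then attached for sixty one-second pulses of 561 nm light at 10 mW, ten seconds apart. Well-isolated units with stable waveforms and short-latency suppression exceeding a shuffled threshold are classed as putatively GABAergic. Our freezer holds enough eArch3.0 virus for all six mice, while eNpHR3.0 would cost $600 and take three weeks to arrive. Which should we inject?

The opsin's only job here is to identify units, so eNpHR3.0 is worth buying only if Arch would mislabel cells or alter the restraint response.

Arch pumps protons, and prolonged activation can shift pH and increase spontaneous release at terminals. That would concern me if you were silencing a projection for minutes, but you are looking for somatic suppression during one-second pulses. Could rebound or other aftereffects make restraint look different from baseline? Your baseline, restraint and recovery are all recorded before any light is delivered, with the patch cord off throughout, so that doesn't hold up either. Halorhodopsin would bring its own rebound and chloride loading anyway.

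Next I wonder what else separates the illuminated seconds from the dark ones used to judge them. Ten milliwatts can warm tissue near the tip, and warming can change firing. However, the light is on only about a tenth of the time, and warming builds more gradually than a pump current, so your short-latency requirement works against it. The same light would also heat the tissue equally with either virus. Suppression passed through the circuit is similarly common to both, and silencing GABA neurons should mainly disinhibit their neighbors, which your criterion would not count. Calling the units putative covers the remaining ambiguity.

Attaching the cord could shift a tetrode between the behavioral recording and the tagging, but you already require stable waveforms, and changing opsin would not help. That leaves whether Arch will work well enough. It is driven efficiently at 561 nm, four weeks is a normal expression time for AAV5, and your power should be ample for units near the fiber.

I can't find anything that $600 and a three-week delay would buy for this experiment, and I'm confident in the choice. Inject the eArch3.0 you have into all six mice and run the protocol as drafted.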